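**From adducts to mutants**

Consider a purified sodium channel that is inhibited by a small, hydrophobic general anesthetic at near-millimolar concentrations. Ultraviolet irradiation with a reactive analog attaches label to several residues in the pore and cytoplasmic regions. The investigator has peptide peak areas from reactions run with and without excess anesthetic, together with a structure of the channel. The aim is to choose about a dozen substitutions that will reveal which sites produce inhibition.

Competition is more informative when it succeeds than when it fails. Protection strengthens a candidate, but an authentic site may stay labeled at a 100-fold excess of anesthetic. Tighter probe binding and shared occupancy are possible reasons. An unprotected site therefore remains unresolved.

A concentration series supplies a second criterion. At 3, 10, 30 and 100 μM probe, divide each peptide's labeled peak area by its total area. Two peptides can finish at the same value although only one has saturated, so the shape of the curve is what counts. Among sites that label early and plateau, place those protected in replicate at low probe concentration first. Advance reproducible, unprotected ones when structure, simulation or function points to a pocket. Demote nonsaturating sites and those in domains unnecessary for inhibition.

Next, dock both ligands in the anesthetic-stabilized state, allowing one or two helical turns between adduct and pocket. Test lining substitutions for normal gating and for inhibition. Because evidence on overlooked sites is sparse, confirm that the ranking keeps any site already established by other means.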